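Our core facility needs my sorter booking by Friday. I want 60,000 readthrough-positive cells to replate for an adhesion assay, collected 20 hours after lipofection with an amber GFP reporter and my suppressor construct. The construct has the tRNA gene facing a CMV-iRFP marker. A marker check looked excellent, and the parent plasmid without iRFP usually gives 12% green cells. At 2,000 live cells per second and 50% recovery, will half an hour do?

Allow about two hours with setup unless a pilot supports less. Your marker check establishes delivery, but says little about tRNA activity. CMV drives strong Pol II transcription, which can hamper a Pol III gene carried on the same plasmid. Green cells may fall severalfold to under 2%, even though those left shine normally. This happens whether the genes face each other or run in the same direction.

Sorting time equals target cells / (positive fraction × recovery × rate). At 12%, you would need about eight minutes. With a provisional tenfold margin, 60,000 / (0.012 × 0.5 × 2,000) gives 5,000 seconds, or about 83 minutes, and requires ten million cells.

Your best chance of keeping the short slot is to co-transfect the parent plasmid with a separate iRFP plasmid. Data on this effect are sparse, so verify the benefit on an analyzer first. Compare parent, combined and separate versions with copy numbers matched and total DNA evened out with promoterless filler. Enter the 20-hour GFP-positive fraction of all live cells into the formula, and book from that.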